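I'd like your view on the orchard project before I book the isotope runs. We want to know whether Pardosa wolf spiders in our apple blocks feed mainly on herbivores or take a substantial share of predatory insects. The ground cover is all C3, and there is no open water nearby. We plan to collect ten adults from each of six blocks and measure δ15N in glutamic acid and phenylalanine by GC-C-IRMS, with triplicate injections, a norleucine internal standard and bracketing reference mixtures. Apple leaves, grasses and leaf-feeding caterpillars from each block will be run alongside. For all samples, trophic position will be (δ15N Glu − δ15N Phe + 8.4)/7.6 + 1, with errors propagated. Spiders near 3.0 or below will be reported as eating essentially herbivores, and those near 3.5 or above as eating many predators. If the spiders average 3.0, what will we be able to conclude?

An average of 3.0 means that the gap between glutamic acid and phenylalanine is 7.6‰ greater in your spiders than in an ideal herbivore. Whether that represents one feeding step depends on the constants.

The 8.4 looks reasonable. Your vegetation is C3, aquatic prey should be scarce, and the leaves and caterpillars will expose a local offset. Your injections and standards should likewise catch analytical drift. Pardosa do eat springtails, whose fungal or algal food can raise the apparent position, but that would tend to exaggerate predator feeding, so it is unlikely to explain a low value.

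The 7.6 worries me more. It comes largely from aquatic animals that excrete ammonia, and although it often suits insects, spiders handle nitrogen differently. They digest prey externally, live on a protein-rich diet and excrete mainly guanine. Glutamic acid becomes enriched as nitrogen is transferred and discarded, so both diet quality and excretory route could change the size of the step. A smaller step is plausible, though I cannot be sure of its direction or size. Your caterpillars only test the step from plant to insect, and propagating errors will not remove a bias shared by all sixty spiders.

Suppose, for illustration, that the spider step is 4‰ while insect steps remain 7.6‰. A spider eating only herbivores would then score about 2.5. One getting half its protein from predatory insects would score about 3.0, and your rule would report it as eating essentially herbivores. The same average could therefore support either of the diets you want to distinguish.

As the plan stands, I am confident that 3.0 would not establish a herbivore diet. Before booking the field samples, I would rear young Pardosa on a single, isotopically constant prey until they have multiplied their mass several times, then analyse both spiders and prey. Use that measured enrichment for the final feeding step, and reset your thresholds from it.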